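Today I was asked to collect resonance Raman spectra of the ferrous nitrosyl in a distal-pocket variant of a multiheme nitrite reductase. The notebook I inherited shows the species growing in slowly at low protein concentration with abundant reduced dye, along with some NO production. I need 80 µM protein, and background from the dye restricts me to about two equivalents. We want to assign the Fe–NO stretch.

If I simply mixed and froze, I would be assigning bands from a mixture in which most active sites might have no NO bound. The NO production tells me the complex leaks. Abundant dye kept remaking it, but my two equivalents will run out. I need free NO in solution so that rebinding outweighs loss.

I will give the protein 30 minutes with 2 mM nitrite and 160 µM reduced dye in anaerobic 50 mM HEPES, pH 7. Then comes the essential addition, 30 equivalents of diethylamine NONOate. For 200 µL, that means 24 µL of a 20 mM stock in anaerobic dilute NaOH, at pH 11 or higher.

The capped sample then gets another hour before freezing. The slow growth probably reflects the proximal ligand letting go and pulling reduction forward, so I should not expect to hurry it.

These timings may not suit my protein. I will first rehearse the ratios with 10 µM enzyme in a capped 1 mm cuvette and find when the heme spectrum levels off. I must also remember that the product will probably be five-coordinate and may lie outside the catalytic cycle.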